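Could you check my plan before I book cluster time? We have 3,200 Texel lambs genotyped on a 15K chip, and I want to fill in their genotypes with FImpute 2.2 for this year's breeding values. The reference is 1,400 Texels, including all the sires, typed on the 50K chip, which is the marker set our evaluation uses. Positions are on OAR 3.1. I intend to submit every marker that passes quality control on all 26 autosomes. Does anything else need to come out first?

Submitting every filtered marker is the usual approach, and its weakness appears when the reference is whole-genome sequence. A few megabases crowded with sequence variants but short of array markers can then impute badly, or make FImpute abort the chromosome. Your reference, however, is the 50K chip. Its markers were chosen for fairly even spacing, and no mass of sequence variants enters the run. Your plan is right, and there is no reason to cut out any interval.

1. Confirm that both chips use the same map positions and allele coding. Drop unmapped markers and resolve duplicate positions.

2. Apply your normal call-rate and allele-frequency filters. Keep all passing 50K markers in the reference, and use the lambs' markers that are shared with that set.

3. Check recorded parents against the genotypes by counting opposing homozygotes, and correct the pedigree where they conflict. FImpute uses family information, so having the right sire matters.

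4. Build the genotype, pedigree and map files, making sure that each chip's marker indices match the order of its genotypes. Run all 26 autosomes whole.

5. Estimate accuracy by splitting the younger 50K animals into five groups. Mask one group at a time to the 15K markers, withhold it from the reference, and correlate its imputed genotypes with the real ones at the masked markers. Younger animals whose sires remain in the reference will resemble your lambs most closely.

6. Read the log, confirm that every lamb and chromosome appears in the output, and pass the genotypes to the evaluation.

Expect somewhat lower accuracy for rare alleles, at chromosome ends and in lambs with few genotyped relatives. Those are ordinary limits of going from one chip to another, so go ahead and book the time.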